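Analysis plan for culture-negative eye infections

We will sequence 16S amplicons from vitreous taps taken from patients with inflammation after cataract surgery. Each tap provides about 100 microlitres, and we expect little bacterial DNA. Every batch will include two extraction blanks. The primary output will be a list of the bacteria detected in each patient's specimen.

Trace reagent templates enter PCRs by chance, often singly, so a specimen can acquire contaminants that its blanks escape. We will therefore verify that blanks aliquoted before amplification share a dominant contaminant. Within each specimen, the most abundant of the blanks' top five contaminants will set the benchmark. Taxa above it will be reported. Those at 20–100% of it will be labelled likely if absent from every blank, and the remainder withheld. Low-load specimens lacking a consistent benchmark will undergo replicate PCRs, with only reproducible taxa unexplained by controls reported.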